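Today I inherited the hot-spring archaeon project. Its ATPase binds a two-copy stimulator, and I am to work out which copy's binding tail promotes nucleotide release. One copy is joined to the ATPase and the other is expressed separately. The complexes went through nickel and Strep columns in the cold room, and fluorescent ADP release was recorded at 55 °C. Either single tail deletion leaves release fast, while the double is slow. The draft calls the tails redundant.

Two fast single mutants can arise from true redundancy, or because one preparation has rearranged. If the joined copy's tail anchors the assembly to the ATPase, deleting it can shed the separate copy without touching the dimerization surface. Shed copies still have tails, and their wild-type dimers may drive release on neighbouring ATPases. Cold-room purity cannot tell me what survives at 55 °C.

So I'll arrange size exclusion with multiangle light scattering at that temperature, in release buffer, for all four constructs. I want measured masses, since removing tails changes migration anyway. Free stimulator dimers or particles around twice the intended mass disqualify a construct from the assignment. I'll also measure an unjoined wild-type mixture, because a mutant matching its kinetics would hint at action between molecules.

If both singles stay whole without swapping subunits, redundancy stands. If only the one keeping the joined tail does, I can claim just that this tail is sufficient. Breakup alone wouldn't demonstrate rescue, so I'd titrate normal dimer into the double mutant and see whether release recovers.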